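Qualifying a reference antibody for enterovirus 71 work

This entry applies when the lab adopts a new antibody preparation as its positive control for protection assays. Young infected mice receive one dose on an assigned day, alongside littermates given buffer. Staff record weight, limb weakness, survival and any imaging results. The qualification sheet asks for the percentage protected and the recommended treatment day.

1. Leave the percentage blank when controls die. Healthy appearance and clear scans can conceal postponed disease, even in immunocompetent animals.
2. Examine mice especially closely two to three weeks after dosing, because neurotropic viruses can resurge then.
3. Complete the sheet only after months of monitoring, since such infections can kill more than two months after inoculation.
4. Score each treatment day separately. Sooner is generally better, but sparse evidence suggests exceptions.
5. Record whether late disease actually occurs. Reports from other labs conflict, so this model needs its own check.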